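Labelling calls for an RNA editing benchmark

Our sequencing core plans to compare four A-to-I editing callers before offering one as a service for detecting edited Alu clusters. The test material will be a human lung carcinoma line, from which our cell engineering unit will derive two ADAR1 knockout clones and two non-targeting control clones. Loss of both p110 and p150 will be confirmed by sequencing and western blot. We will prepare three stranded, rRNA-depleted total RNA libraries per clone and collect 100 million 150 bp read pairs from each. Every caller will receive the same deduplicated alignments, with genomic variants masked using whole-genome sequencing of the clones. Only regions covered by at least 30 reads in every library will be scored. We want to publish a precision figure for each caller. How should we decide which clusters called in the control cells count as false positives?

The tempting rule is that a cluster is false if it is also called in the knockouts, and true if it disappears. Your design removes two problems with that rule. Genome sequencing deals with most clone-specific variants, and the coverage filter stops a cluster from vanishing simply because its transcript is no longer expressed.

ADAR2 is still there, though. Does anything here guarantee that its contribution is small? It edits double-stranded RNA in the nucleus, and total RNA brings in many intronic Alu pairs that it could reach. Laboratories differ on how much editing remains without ADAR1, so you need to measure that in these cells. If much remains, a caller that finds it would look imprecise for being right. Comparing mismatch fractions would not rescue the rule, because both an artefact and a cluster sustained by ADAR2 could stay level.

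I would add ADAR1/ADAR2 double knockout clones and take the labels from them. For every cluster called in the controls, pool the counts at its positions and apply one rule to all four callers. Nearly complete loss in the double knockouts means true, essentially no change means false, and partial loss stays unresolved. Publish precision with the unresolved calls counted each way.

The gap between single and double knockouts will show how much editing ADAR2 sustains in your line. Use the single knockouts to describe ADAR1 dependence, without counting survival there against any caller.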